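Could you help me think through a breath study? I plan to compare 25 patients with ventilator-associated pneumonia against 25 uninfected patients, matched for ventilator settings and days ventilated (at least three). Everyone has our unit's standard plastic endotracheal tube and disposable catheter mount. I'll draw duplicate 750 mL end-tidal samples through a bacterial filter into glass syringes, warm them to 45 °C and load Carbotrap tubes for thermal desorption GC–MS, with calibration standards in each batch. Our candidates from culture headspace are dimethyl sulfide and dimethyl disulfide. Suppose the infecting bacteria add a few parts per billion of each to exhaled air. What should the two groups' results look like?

I'll start with what reaches the detector. Roughly, 750 mL of breath is 30 millimoles of gas, so a few parts per billion gives five to ten nanograms of each sulfide. That is comfortable for GC–MS, although the instrument cannot tell who made the molecules.

Could the plastic supply them? Airway tubing does release volatiles, but typically compounds such as cyclohexanone and 2-ethylhexanol, which retention time and mass spectrum distinguish from these sulfides. To create a false marker, it would have to release parts per billion of sulfide into litres of gas per minute after three days of flushing, and do so preferentially in infected patients. With identical equipment and matched ventilation, I find that implausible.

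What would I see without any bacterial contribution from the lung? I would still find dimethyl sulfide, because gut and host metabolism commonly put a few parts per billion or more into breath, varying with nutrition and liver function. That spread could rival your increment, blurring individual results without removing the average difference. Dimethyl disulfide usually has a much lower background.

I also wonder about losing dimethyl sulfide, which is volatile enough to break through weak carbon sorbents. Similar fractional losses in both groups would shrink the signals while preserving their direction, and only severe loss would hide them. A humidified standard loaded at 750 mL would establish your recovery.

I therefore expect the pneumonia group to average higher for both compounds, by about the few parts per billion added once recovery is allowed for. Dimethyl disulfide should give the cleaner separation, above low or undetectable control values. Dimethyl sulfide should appear in both groups with overlapping ranges, so its shift may be less convincing with 25 patients each. The tubing should neither create nor conceal the difference.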